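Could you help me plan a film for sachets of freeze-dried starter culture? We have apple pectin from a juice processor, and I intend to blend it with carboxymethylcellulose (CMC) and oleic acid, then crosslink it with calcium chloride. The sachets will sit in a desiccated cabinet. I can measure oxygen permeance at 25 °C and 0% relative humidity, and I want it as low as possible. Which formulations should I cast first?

Start with two calcium salts at one dose. Varying only the amount of chloride would miss the influence of the anion. In citrus pectin, alone or in your kind of blend, propionate and acetate give lower dry oxygen permeance than equimolar chloride. The blend improves by about sixfold at best, and sometimes far less. Laboratories disagree on the benefit, and it has not been established for apple pectin, so your first batch should test it.

Chloride leaves the citrus blend near pH 3.5, the pKa of pectin, while the other two salts put it about a unit higher. That may free more carboxylates to bind calcium, or the retained anion may alter how the chains pack. Changing the salt covers both routes, which adding base to a chloride mix would not.

1. For each batch, dissolve 3.0 g pectin and 0.90 g CMC in 75 mL water, and mix in 0.30 g oleic acid.
2. Dissolve 354 mg anhydrous calcium propionate in 25 mL water. For the control, use 211 mg anhydrous calcium chloride. Both supply 1.9 mmol, as does 335 mg calcium acetate monohydrate if you have no propionate. Extra calcium risks cracking.
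3. Add the salt solution at 75 °C, stirring vigorously. Continue for 30 minutes and let it cool. The propionate batch could be up to twice as viscous.
4. Cast at a 1.2 mm blade gap and dry for 18 hours at 40 °C. Make at least four independent films per salt.
5. Measure oxygen permeance under your dry conditions, and multiply each value by that film's thickness.

If propionate shows no clear advantage, look for pinholes, cracks, cell leaks and readings at the instrument's limit. Stay with chloride if those are all ruled out. If propionate comes out lower by more than the scatter among replicates, make your sachets with it.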